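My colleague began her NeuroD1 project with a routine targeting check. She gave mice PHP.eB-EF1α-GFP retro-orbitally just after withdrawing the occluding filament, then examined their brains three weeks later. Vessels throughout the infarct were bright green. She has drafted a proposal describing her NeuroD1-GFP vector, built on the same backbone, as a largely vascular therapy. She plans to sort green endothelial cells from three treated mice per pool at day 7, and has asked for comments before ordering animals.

The proposal needs a pilot with NeuroD1-GFP itself. Her images show where GFP alone is expressed after stroke, and a shared backbone does not guarantee a shared pattern. PHP.eB enters through endothelium, which responds to both injury and cargo. With NeuroD1 present, she should expect mostly neuronal labeling by day 7, and her sort could fall short by tens of times.

I recommend these revisions, of which the first matters most.

1. Give stroke mice the therapeutic vector at the planned dose, route and time, alongside injured and healthy GFP-only groups. Because NeuroD1 might change cell identity, add independent lineage tracing.
2. Harvest near days 3 and 7 as well as at three weeks. A late harvest misses passing expression in endothelium and astrocytes.
3. Stain GFP together with NeuroD1, CD31, NeuN, GFAP, Iba1 and Olig2. Include the capsid receptor Ly6A, although its link to the shift is only correlational.
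4. Score the core, peri-infarct zone and opposite hemisphere separately. Give densities as well as percentages, since a smaller infarct changes what gets sampled.
5. Recalculate mice per pool as cells needed / (GFP-positive cells recovered per mouse × endothelial fraction), using each vector's own values. Budget provisionally for about one endothelial cell per hundred green cells with NeuroD1, and confirm by cytometry. Sorting on CD31 regardless of GFP may be more practical.
6. Assay dark endothelial cells for NeuroD1 RNA and vector genomes, since they may still express the cargo and respond to it. Avoid comparing total green pools between vectors, which would mix treatment effects with differences in cell type.

These expectations rest on limited evidence from one vector design, so her own pilot should decide the order. If vascular GFP does fall, counts alone will not reveal whether altered barrier crossing, silencing, weaker expression or cell loss is responsible.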